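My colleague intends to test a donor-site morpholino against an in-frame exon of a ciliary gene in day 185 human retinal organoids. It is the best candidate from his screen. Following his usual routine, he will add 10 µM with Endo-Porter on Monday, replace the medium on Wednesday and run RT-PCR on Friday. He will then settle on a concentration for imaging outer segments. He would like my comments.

Friday is too soon to reject this dose. Around this age, skipping develops over four weeks, and escalating to 25 µM or more brings increasing toxicity. That course is established for only one PROM1 oligo, so he should keep Friday's sample for comparison with a later one. Simply postponing the harvest may fail, because Wednesday's change removes oligo that cells might still be taking up. I recommend weekly doses of 10 µM with 6 µM Endo-Porter, matched morpholino controls and lactate dehydrogenase monitoring, with the verdict and imaging at week 4.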